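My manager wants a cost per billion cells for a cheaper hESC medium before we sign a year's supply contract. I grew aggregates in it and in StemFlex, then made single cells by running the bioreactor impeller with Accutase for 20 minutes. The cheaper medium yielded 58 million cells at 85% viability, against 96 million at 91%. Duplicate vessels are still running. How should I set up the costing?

First establish whether that gap arose during growth or harvest. In a different medium, stirred digestion can destroy half the cells while the survivors show good viability.

Take 3 mL from each well-suspended duplicate, pellet it, and digest it unstirred in 1 mL Accutase for 20 minutes at 37°C, flicking every five minutes. Triturate, count, and divide by three. Multiply by the remaining culture volume, then divide the vessel's harvested total by that figure.

Low recovery at equal enzyme time implicates shear, though it does not prove it. In that case, postpone the contract and test gentler harvesting before costing.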